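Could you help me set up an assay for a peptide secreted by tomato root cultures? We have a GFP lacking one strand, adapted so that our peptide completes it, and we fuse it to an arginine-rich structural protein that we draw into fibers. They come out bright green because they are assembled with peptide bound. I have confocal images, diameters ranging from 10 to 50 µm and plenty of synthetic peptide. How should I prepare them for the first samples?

Your most important choice is the salt concentration during both stripping and refolding. Low-salt acid is tempting because repulsion helps eject peptide. After neutralization, though, negative residues lining the opening may grip your positive scaffold, leaving dark fibers that cannot respond.

1. Inspect the surface charge near the missing strand, because GFP's net charge can conceal a negative patch.
2. Make fibers with 10% fusion and 90% unfused scaffold if you can, and use those of 10–20 µm. This limits glowing oligomers and retained peptide.
3. Prepare a base of 50 mM Tris and 50 mM NaH2PO4 for four 10-minute soaks. Strip first at pH 2.0, adding 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
4. Move to pH 8.75 with 0.3 M NaCl. This one soak is meant to be less salty.
5. Continue at pH 7.5 with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole, then repeat with 20 mM imidazole. Detergents help, but only alongside high salt.
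6. Leave half the fibers overnight at 25°C with 120 µM peptide in 100 mM sodium phosphate and 0.5 M NaCl, pH 8.0. Give the rest buffer only.
7. Divide green intensity by diameter and, if your scaffold has it, blue dityrosine fluorescence. Express the result relative to untreated fibers.
8. Repeat with the high-salt soaks at 0.5–1.5 M in 0.25 M steps, and adopt the best ratio of peptide to blank.

Expect 1.0–1.25 M to work best, with poor rebinding at 0.5 M and heavy background at 1.5 M. If everything stays dark, raise the salt. If everything glows, lower the salt, diameter or fusion fraction.

These settings rest on sparse work with Ultrabithorax fibers, and the blockage is an inference. Your cultures may contain far less than 120 µM peptide, so establish your detection limit, and test reuse before relying on it.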